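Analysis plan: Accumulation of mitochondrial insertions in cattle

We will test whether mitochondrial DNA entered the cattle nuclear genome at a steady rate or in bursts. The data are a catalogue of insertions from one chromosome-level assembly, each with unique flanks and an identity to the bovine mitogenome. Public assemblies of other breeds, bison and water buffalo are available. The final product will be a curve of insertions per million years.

No locus will enter the curve until its sequence is corroborated. Assembly can apparently overwrite old insertions with organelle sequence, and lifting identity from 90% to 98% shrinks an age about fivefold. A few such loci could imitate a recent burst. The cause is inferred and most loci should be unaffected, so we will check individually.

We will retrieve each locus by its flanks from independent assemblies, align all copies to one doubled mitogenome and record identity per assembly. Copies several points above their orthologues, or lacking any comparison, will be rebuilt from flank-anchored raw long reads. Unresolved loci will be listed as unverified and possibly much older.

Dating will use alignments over 150 bp, without the control region. Below about 10 million years and above 80% identity, age is (1 − f) × T. Here T is the age of a reconstructed ancestral mitogenome, and f is the fraction of ancestral-to-modern differences at which the insertion has the modern base. Older loci will be pooled. We will report ranges, checked against which species share each insertion.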